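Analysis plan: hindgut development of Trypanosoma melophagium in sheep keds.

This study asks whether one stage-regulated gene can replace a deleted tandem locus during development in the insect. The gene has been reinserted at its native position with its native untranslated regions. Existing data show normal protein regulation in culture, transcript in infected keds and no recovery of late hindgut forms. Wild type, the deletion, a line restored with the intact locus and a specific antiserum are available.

The conclusion will depend on protein measured in ked-derived cells. Existing checks cannot establish expression there, since trypanosomatid regulation is mainly post-transcriptional and may vary with environment and genomic context. Evidence of insect-specific expression loss is sparse and comes from Leishmania, so we will test for it directly.

**Sampling.** All four lines will infect keds in parallel. The restored locus will retain its natural order and spacing, and the two add-backs will be matched for copy number where feasible. Hindguts will be dissected during normal wild-type expression, including a time before developmental divergence if the protein appears that early. Cells incubated in sugar medium or gut homogenate will not substitute for dissected material.

**Measurement.** Gut-derived cells and cultured add-back cells will undergo immunofluorescence together under identical settings. Gut-derived deletion cells will set the background threshold. Each cell will be staged by morphology, independently of its staining. For every line and stage, we will report intensity, location and the number of positive cells divided by the number examined.

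**Acceptance.** The single-gene construct will pass only if protein appears in ked-derived cells at the expected stage and location, at levels comparable to the rescuing whole-locus line. RNA results will serve only to diagnose failures.

**Interpretation.** Failed rescue will be read under these rules.

- If expression passes and the whole locus rescues, the gene alone is insufficient in this background.
- If protein is absent from stages that stain in controls, the construct is suspect.
- If the expressing stage is never reached, missing protein may be either the reason for arrest or its result.

Whenever protein is absent or cannot be measured, we will report that the construct did not rescue and leave sufficiency unresolved. Any follow-up will use a differently designed construct, bearing in mind that unregulated expression from an episome can itself distort development.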